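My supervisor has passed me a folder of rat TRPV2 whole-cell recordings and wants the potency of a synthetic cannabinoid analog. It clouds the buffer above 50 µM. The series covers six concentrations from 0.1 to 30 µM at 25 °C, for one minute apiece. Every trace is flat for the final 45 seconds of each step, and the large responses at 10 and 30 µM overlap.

Do I need to record these again? I would if this were a feeble agonist whose currents kept growing at the solution switch. In that case I would prime with a single drug-free ramp to about 60 °C and collect the series at 42 °C. Here, though, each step spends most of its time flat, and the response saturates below the solubility limit. These are already steady-state measurements. I will average the last ten seconds of each step, subtract baseline, fit the ordinary Hill equation and give the room-temperature EC50.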